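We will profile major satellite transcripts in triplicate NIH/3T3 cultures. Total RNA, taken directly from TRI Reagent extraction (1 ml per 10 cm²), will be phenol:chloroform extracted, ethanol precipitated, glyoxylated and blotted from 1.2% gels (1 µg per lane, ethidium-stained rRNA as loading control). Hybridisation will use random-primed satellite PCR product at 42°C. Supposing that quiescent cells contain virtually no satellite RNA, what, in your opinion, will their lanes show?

I'll follow everything the probe can recognise, which includes satellite DNA as well as RNA. Major satellite makes up several percent of the mouse genome, whether or not it is transcribed.

TRI Reagent sends most DNA to the interphase and organic phase, but a little, particularly sheared material, usually stays with the RNA. Another phenol:chloroform extraction won't reliably remove it, ethanol precipitates it, and there is no DNase step. Glyoxal then denatures it, so it can transfer and hybridise with the random-primed probe.

Is there enough to matter? If I assume roughly 0.1 to 1% DNA in 1 µg of RNA, each lane contains 1 to 10 ng, including about 30 to 300 pg of satellite sequence. A good blot detects around a picogram, so even spread along a lane this should be visible. Ethidium-stained rRNA would look normal. Quiescent cells also have less RNA per genome, so equal RNA loading may give their lanes more DNA.

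I therefore expect the quiescent lanes to show satellite signal despite having virtually no transcripts, probably as a smear weighted towards high molecular weights. It could be mistaken for long, heterogeneous RNA and could recur in all three cultures. I would treat the samples with RNase-free DNase before glyoxylation and run untreated and RNase-treated aliquots alongside. Only signal that survives DNase and disappears with RNase should count as transcript, and the DNase-treated quiescent lanes should then be nearly blank.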